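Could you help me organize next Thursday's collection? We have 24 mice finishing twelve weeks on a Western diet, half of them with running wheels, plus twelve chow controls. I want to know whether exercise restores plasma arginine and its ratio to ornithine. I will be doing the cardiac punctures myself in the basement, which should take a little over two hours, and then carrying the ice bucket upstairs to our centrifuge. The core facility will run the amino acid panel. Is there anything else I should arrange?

Arginine and ornithine can keep changing in mouse blood after it leaves the animal, even on ice. Within about two hours, arginine may drop below 20 µM and ornithine may exceed 150 µM, most likely because arginase turns one into the other. You could lose four fifths of your arginine while looking for a diet effect of a quarter or less. EDTA and a neat puncture are no guarantee against this, so the essential change is to separate each sample at once.

1. Move a centrifuge downstairs beside your station. Recruit a helper, or space the mice so that no tube waits.
2. Collect into EDTA and spin each tube immediately.
3. Transfer the plasma, quick-freeze it, and keep it at −80°C. Write down the minutes between puncture and freezing.
4. Have the core deproteinize promptly after thawing, since plasma carries arginase too.
5. If some waiting is inevitable, test it beforehand. Divide blood from several mice per group, separating one portion at once and the other after your longest hold. Accept that hold only if the shift is small beside the exercise effect you hope to detect.
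6. Consider measuring plasma alanine aminotransferase and arginase activity. A Western diet can injure the liver and raise plasma arginase, so equal waits could distort your groups unequally. Normal results do not prove preservation.
7. Examine each mouse's values before taking means. Arginine should normally exceed ornithine, and a sharp reversal with a roughly unchanged sum suggests conversion. Calculate arginine/(ornithine + citrulline) as well. Expect around 0.8 on chow and perhaps 0.5 with fat feeding, and be suspicious below 0.1.

The evidence here is preliminary, and neither the frequency nor the time course is known, which is why step 5 matters for any delay. If tubes do get held, avoid a blanket correction, because losses vary. Validate against promptly processed samples or collect again.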